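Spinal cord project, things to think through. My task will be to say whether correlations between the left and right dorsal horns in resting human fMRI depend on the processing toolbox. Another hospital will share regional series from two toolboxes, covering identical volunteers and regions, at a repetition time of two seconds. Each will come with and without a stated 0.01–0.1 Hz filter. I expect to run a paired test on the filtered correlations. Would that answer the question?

It would if both toolboxes really applied the filter. I know of a brain dataset where that fails: in ABIDE I, NIAK's "filtered" regional series without global signal regression are identical to its unfiltered ones and lack the other pipelines' band-pass. I can't infer the same of these cord files, but if it held, my paired test would combine toolbox and filtering effects.

So I'll take a few volunteers and subtract each toolbox's variants. If the largest absolute difference is zero, the option did nothing. I'll also plot spectra at 0.5 Hz sampling, looking for an abrupt fall above 0.1 Hz, to learn which files are actually filtered.

A fall confined to the filtered version in both toolboxes clears my plan. Anything else needs confirming across volunteers. If both copies are filtered, I'll use filtered series from both toolboxes. If neither is, I'll use unfiltered series from both.

Cord signals carry substantial breathing and pulse noise, so I'll measure the toolbox gap before and after matching. The paired test goes on the matched series.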